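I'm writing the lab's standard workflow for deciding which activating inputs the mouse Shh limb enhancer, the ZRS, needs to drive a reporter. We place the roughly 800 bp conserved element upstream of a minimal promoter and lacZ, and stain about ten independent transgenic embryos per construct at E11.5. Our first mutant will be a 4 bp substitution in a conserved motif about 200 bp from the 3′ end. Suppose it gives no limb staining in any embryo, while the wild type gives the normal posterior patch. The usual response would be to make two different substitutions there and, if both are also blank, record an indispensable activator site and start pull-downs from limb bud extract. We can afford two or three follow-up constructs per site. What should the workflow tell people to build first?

A blank limb tells me that the net output of the construct fell below the staining threshold. Losing an essential activator would do that, but what else would? Unfavourable integration sites are unlikely to silence about ten independent embryos when the wild type works. Delayed expression is possible, but I can limit the claim to E11.5. The substitution could have created a repressor site, which one unrelated substitution would largely exclude.

I have more trouble dismissing repression that is already built into the element. The ZRS must stay silent in most of the limb, and it integrates negative as well as positive inputs. If this motif normally counteracts a nearby inhibitory sequence, every substitution that destroys it could be blank, even though the remaining enhancer can drive expression without it. Two more substitutions would then repeat the result, use most of my budget and send people after a supposedly indispensable activator.

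To separate those readings, I need to remove the motif together with the sequence it might be opposing. Its position makes that practical, since cutting from just upstream of it through the 3′ end leaves about 600 bp. If that fragment stains the posterior limb, the motif cannot be indispensable for reporter activation, and relief of repression becomes a candidate, although altered promoter spacing could contribute. If it is blank, I learn less, because I may have removed other activators or left a repressor behind.

I cannot predict a rescue, but I am fairly confident this is the more discriminating use of a construct. I would have the workflow specify the 3′ truncation, removing the motif and everything beyond it, as the first build. Before any pull-downs, I would require one independent substitution in the full-length element to check for an accidentally created repressor site.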